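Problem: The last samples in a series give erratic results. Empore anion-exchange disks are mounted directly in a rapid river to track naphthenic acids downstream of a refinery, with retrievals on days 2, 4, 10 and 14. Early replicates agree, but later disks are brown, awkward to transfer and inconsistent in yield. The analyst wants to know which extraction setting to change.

Such results can arise because unshielded disks begin physically degrading after approximately seven days in rapid water. Changing the extraction cannot reverse this. Flag the damaged samples, and confine unshielded disks to screening for one to four days.

Repeat longer exposures behind a 0.2 µm polyethersulfone membrane, with a fresh calibration of mass against time. Retrieve samplers while that plot remains straight, since even shielded disks may reach half their equilibrium load in six days. Both timings derive from sparse herbicide evidence, so verify them with your own acids and spare disks.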